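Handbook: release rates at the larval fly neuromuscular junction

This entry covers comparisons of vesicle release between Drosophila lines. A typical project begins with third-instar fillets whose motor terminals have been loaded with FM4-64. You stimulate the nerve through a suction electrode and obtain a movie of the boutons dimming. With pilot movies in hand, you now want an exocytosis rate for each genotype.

Most people first perfuse with dye-free saline and fit the decay. That can underestimate exocytosis, because membrane may be retrieved before FM4-64 leaves it.

1. Wash with about 1 mM Advasep-7 or Captisol. These β-cyclodextrins capture dye and lower background.
2. Keep the scavenger flowing, with glutamate receptor blockers, through baseline and every train. This matters most, since an earlier wash cannot catch dye exposed later.
3. Record several baseline minutes. Reject runs fading more than about 1.5% per minute, because resting loss distorts evoked rates.
4. End with 100 seconds at 20 Hz, subtract the remainder, and normalize to baseline, so that only releasable dye counts. These settings come from hippocampal cultures, so confirm that destaining plateaus.
5. Calculate k = −(dF/dt)/F by window, because the rate may change during stimulation.
6. Compare FM4-64 alone, FM4-64 with scavenger, and FM2-10 with scavenger. Experience across labs is mixed, so clearance needs verifying in larvae. FM2-10 dissociates much sooner, and if it still destains faster, you must improve clearance before comparing genotypes.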